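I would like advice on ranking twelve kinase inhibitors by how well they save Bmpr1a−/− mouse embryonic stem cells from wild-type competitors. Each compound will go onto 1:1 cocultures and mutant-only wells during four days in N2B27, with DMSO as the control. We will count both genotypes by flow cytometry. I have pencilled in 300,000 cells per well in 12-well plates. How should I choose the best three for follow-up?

First make sure that your DMSO wells contain elimination to rescue. Dense seeding weakens competition in this pair, so 300,000 cells could leave a useful inhibitor looking no better than vehicle. Make 40,000 mutants plus 40,000 wild-type cells your provisional setting, with 80,000 cells in each monoculture.

The density trend varies from lab to lab, so test yours without drugs. Use three wells per condition at 40,000, 80,000, 160,000 and 320,000 total cells, both mixed and separate, and feed them all daily. Take absolute counts on days three and four. Define expansion as mutants recovered over mutants plated, and R as coculture expansion over monoculture expansion. Fix the screen at a density where R is well below one and monocultures are healthy, going lower if R rises with crowding.

Then calculate R for each inhibitor using monocultures given that same inhibitor. Set aside compounds that raise R merely by harming the monoculture. Follow up the three remaining compounds that most consistently move R from its DMSO value towards one.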